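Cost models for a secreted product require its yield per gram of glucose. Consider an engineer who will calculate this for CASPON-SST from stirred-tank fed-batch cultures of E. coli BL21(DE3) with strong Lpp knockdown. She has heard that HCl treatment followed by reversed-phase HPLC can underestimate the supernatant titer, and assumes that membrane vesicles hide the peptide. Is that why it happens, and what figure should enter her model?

The assay often misses nearly all extracellular peptide in these cultures, even when spiked standard gives clear peaks. Acid-resistant vesicles are a likely explanation, and the cells do shed vesicles, but precipitation or sticking to other material during preparation could be responsible instead. A gel of untreated supernatant avoids either kind of loss.

The engineer should quantify unacidified, unfiltered supernatant by SDS-PAGE against purified standards, trusting HPLC only once it agrees on reactor samples. Micrograms of intact peptide per microliter of original supernatant gives g/L. She should multiply this by supernatant liters, divide by grams of glucose consumed, and enter that yield.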